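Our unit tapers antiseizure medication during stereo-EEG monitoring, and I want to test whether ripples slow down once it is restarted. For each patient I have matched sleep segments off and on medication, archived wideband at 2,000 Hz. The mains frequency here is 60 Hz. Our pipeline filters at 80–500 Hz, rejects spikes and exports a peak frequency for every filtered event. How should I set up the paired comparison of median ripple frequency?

Each exported row arises when enough energy enters the passband, whatever frequency the underlying burst has. Brief gamma oscillations have spectra that reach above 80 Hz, so they enter your table with falsely high frequencies near the bottom of the ripple range. If medication changes their abundance, your median will move even when true ripples are unchanged. A share near one fifth is plausible, but poorly established, so determine it in both conditions.

Rebuild the frequency column from the archive. Handle the 60 Hz interference first, identically in both conditions, remembering that a broad notch can distort nearby peaks. Without band-passing, run a Stockwell transform on the second surrounding each event. At the time of the filtered envelope's maximum, find the distinct spectral peak within 60–500 Hz. Verify close calls in the raw trace, where cycles longer than 12.5 ms mean less than 80 Hz.

Now compare patients' paired medians using only peaks from 80 to under 250 Hz. Present gamma, ripple and fast ripple rates alongside, so that a changing mixture is visible.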